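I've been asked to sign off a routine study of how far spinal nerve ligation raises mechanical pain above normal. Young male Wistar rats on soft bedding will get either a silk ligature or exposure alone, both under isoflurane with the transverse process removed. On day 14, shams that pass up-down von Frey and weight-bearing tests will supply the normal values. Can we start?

Everything here is measured from a group that receives most of the treatment, and no animal is left alone. If the shared part produces some of the outcome, my zero moves up and the effect shrinks. Infection researchers get caught this way when their drug solvent, DMSO with polyethylene glycol, eases the disease by itself and leaves the drug less to improve.

For me the active background would be the dissection and bone removal. Would our two tests reveal it? One records whether a paw lifts near threshold, and the other how the rat distributes its weight. Neither asks how violently it reacts to something painful, so I could underestimate the rise above normal.

Shams can pass both at two weeks and still be hyperalgesic on the operated side. Other labs' results are mixed, so I need our own check before calling ours recovered. I'll add age-matched naive rats and test both paws preoperatively and on day 14, using 0.008 to 100 g, five applications each, at least five seconds apart. Scores will run from 0 for no response to 4 for licking or biting. I'll calculate the area above 1.2, from preoperative threshold to the strongest filament, and compare its change between shams and naive rats.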